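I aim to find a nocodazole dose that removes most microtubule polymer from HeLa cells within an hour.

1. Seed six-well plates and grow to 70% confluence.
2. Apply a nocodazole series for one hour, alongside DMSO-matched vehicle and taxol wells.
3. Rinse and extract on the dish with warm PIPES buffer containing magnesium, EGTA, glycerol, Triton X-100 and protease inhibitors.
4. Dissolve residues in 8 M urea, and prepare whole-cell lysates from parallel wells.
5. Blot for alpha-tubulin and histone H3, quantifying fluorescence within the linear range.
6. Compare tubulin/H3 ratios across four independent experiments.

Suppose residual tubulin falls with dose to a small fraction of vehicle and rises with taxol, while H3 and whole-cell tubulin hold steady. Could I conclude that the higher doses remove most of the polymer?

The measurement depends on detergent washing out free tubulin while leaving microtubules on the dish, so I want to know whether treated wells could lose signal for any reason other than depolymerisation in the living cell.

My first worry is that extraction itself destroys polymer. Cold or calcium would do that, but warm PIPES with magnesium, EGTA and glycerol is suited to preserving it. Any remaining loss need not be equal across wells, since taxol-treated microtubules are sturdier. However, vehicle cells contain plenty of labile microtubules, whereas those surviving nocodazole tend to be stable. Extraction losses should therefore shrink the vehicle signal most and make the drug look weaker. Regrowth during the drug-free rinse, or free tubulin trapped in the residue, would also understate the effect.

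Next I wonder whether treated cells simply wash away. Nocodazole changes cell shape and causes loosely attached mitotic cells to accumulate, but one hour should add only a few percent of those, as a rough estimate. Substantial detachment would also lower residual H3, which holds steady. H3 is a sensible denominator because chromatin remains after Triton extraction whether or not microtubules are present.

Could the cells just contain less tubulin? Free tubulin does promote decay of its own messenger RNA, but the protein is long-lived, and the unchanged whole-cell signal answers that concern. Unequal recovery also seems unlikely, because 8 M urea should dissolve both sparse and dense microtubule networks, and detection is within the linear range. The rise with taxol further supports the residue tracking assembly state.

I would go ahead as planned and, given those results, conclude that the higher doses remove most of the polymer within an hour, relative to vehicle. A small resistant population may remain, which is compatible with that claim. I am quite confident that the risk of a misleading result is low, because the plausible errors are either covered by your controls or would make the depletion look smaller than it is.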